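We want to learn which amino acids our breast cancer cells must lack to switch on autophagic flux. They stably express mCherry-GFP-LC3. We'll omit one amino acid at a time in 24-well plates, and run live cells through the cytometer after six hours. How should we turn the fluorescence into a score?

Your apparent internal standard travels to the same destination as your signal. If both get consumed, their quotient misreports the change. Chemists who detect chlorine with lead-containing ions face this: phosphorus drains those ions more than it lowers the signal, so normalising overestimates chlorine.

In your cells, lysosomes quench GFP and then break down mCherry. By six hours red can be down almost as far as green, so GFP/mCherry could make an important amino acid seem irrelevant. Not every lab sees this, so check with a starvation time course.

Score the colours separately, and put cells expressing mCherry-GFP without LC3 through every omission. For each colour, calculate F, the median divided by that in complete medium on the same plate. Then report 1 − F(LC3)/F(control), which gives autolysosome formation for GFP and degradation for mCherry.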